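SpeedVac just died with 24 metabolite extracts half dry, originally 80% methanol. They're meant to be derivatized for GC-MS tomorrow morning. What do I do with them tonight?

Cap them tightly and put them at −80 °C, where they should be fine overnight. They must be completely dry before derivatization, because water ruins silylation, and what remains is now enriched in water.

1. Freeze all 24 upright, together with your blanks and standards. Don't leave them open in the hood or heat them to finish.

2. Arrange another dryer tonight. A borrowed SpeedVac is simplest, with little or no heat, and I'd allow one to three hours depending on volume. A gentle nitrogen stream at room temperature to 30 °C also works. Use a lyophilizer only if it tolerates solvent and the samples stay frozen, since residual methanol can make them melt and bump.

3. Tomorrow, dry them all the same way. For stubborn droplets, add about 50 µL of anhydrous methanol and evaporate again. If you manage to finish tonight, store them at −80 °C with desiccant.

4. Let any cold, dried tubes reach room temperature before opening so moisture doesn't condense inside, and give them a final 15 minutes of drying just before adding reagent.

If possible, derivatize a spare or pooled sample first and check the internal standard response. If no dryer turns up, move the GC-MS booking, since a few days frozen costs much less than derivatizing wet samples.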